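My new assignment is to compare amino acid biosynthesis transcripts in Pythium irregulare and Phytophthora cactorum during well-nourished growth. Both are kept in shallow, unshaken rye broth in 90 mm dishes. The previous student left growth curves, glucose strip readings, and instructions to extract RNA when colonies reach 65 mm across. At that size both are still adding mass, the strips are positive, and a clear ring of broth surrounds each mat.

A 65 mm colony in a 90 mm dish covers (65/90)², or 52%, of the surface, which is probably too late. Half the free amino acids can be gone at 20%, a colony just 40 mm wide. The strips tell me nothing about nitrogen, and mass can climb after amino acids are exhausted. Matching sizes will not rescue me, because the two organisms may react differently to the same shortage.

The broth has to decide my harvest. Using one batch at 3 mm depth, I will pilot both species across 10–80% coverage, visiting the Pythium several times daily. Filtered, deproteinized samples will go on the amino acid analyzer beside uninoculated medium, and spent divided by uninoculated gives the fraction left.

I will schedule extraction where at least about half remains, then verify every dish from its own frozen broth. My advance rule is to sequence only those at 40–70%, pooling small mats if necessary and reporting whether the species match. That range is a judgment call, so I cannot claim these cultures are wholly unaffected.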